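Extracting a leaf for mass spectrometry is meant to reveal which small molecules it held. Yet without an alkaline buffer, about half of a compound called arogenate turns into phenylalanine, inflating that amino acid in plants rich in the precursor. A step intended to prepare molecules for counting can also create them.

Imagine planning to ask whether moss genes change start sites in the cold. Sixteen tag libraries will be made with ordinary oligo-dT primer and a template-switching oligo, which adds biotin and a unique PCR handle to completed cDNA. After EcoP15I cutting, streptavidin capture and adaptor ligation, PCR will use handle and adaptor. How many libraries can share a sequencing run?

The arithmetic presumes that preparation converts only the intended material, whereas any sufficiently similar molecule may react too. In place of acid we have reverse transcriptase, and in place of arogenate, the primer. One untested explanation for primer-containing byproducts is that the enzyme copies this oligo to its open end and marks it like a finished transcript. Such reads would leave a crowded run short of real tags, hiding minor start sites.

Before dividing the run, put biotin-TEG, a biotin on a flexible spacer, on the 5′ ends of both oligos. This suppresses the byproducts, although evidence is limited and the amount unknown. The transcripts' tail ends will be captured too, but should fade during PCR for want of a handle. Sequence a pilot, measure primer-containing reads in either orientation before filtering, and let the yield of mapped tags decide how many libraries to pool.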